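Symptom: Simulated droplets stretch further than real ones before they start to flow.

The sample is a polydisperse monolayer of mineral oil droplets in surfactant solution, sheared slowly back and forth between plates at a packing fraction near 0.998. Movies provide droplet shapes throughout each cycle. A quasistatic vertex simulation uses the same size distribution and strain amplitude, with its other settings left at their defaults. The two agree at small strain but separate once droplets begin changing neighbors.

Likely cause: The rearrangement cutoff is too short. The classical rule waits until the water-filled junctions at a contact's ends touch. Real contacts can give way suddenly while their flat part is still roughly a junction wide. Non-adhesive droplets do this too, so it is no reason to add adhesion to the model.

Remedy:

1. Follow many shrinking contacts and record the distance between junction centers when fast collapse starts. Test this threshold at other frame and shear rates.
2. Measure the equatorial packing fraction φ and the number of droplets per area ρ in every movie, since yielding is sensitive to packing.
3. Set the cutoff to ℓ = α√((1−φ)/ρ). Scan α from the classical 2.0 to a little over double that.
4. Keep the value that matches the measured elongation at yield, and compare its cutoff with step 1.

Limits: Expect roughly a doubling, but treat this as a starting guess, because it rests on one emulsion system and depends on the model. If ℓ√ρ exceeds about 0.3, the simulation is unreliable, so use the images. Skip the yield comparison if shear outpaces droplet relaxation.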